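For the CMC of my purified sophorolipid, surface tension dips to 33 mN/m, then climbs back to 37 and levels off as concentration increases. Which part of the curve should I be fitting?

Don't fit the dip or the rebound. A minimum usually means a trace of something more surface-active, such as fatty acid or lactonic sophorolipid in an acidic preparation, which lowers the tension until micelles take it up.

For now, plot tension against log concentration, fit the steep descent before the dip, and intersect it with the 37 mN/m plateau. Report that only as an apparent CMC, alongside the curve and the concentration range of the dip, since it probably underestimates the pure compound's value.

For a firm number, wash the solid with hexane to remove fatty acids, or use chromatography if HPLC shows mixed forms. Then remeasure at fixed pH and temperature, letting each reading stabilise. If the dip disappears, fit the usual two lines.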